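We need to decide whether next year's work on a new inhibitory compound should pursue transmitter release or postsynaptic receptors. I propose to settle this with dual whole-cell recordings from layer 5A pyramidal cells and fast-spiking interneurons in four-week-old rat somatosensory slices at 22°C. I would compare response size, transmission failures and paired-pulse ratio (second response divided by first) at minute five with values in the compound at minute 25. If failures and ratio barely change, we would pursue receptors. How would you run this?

Move your baseline to after 30 minutes of recording and stimulation, counted from pyramidal break-in, and require 50–100 level sweeps before dosing. At this rat synapse, the recorded pyramidal cell increases its release without treatment. Responses approach twice their starting size in 20–30 minutes, while failures and the ratio both decline. Layer 2/3 pairs are generally spared. A release inhibitor pushes the opposite way, so your schedule could conceal its action and send you after receptors.

Follow about five untreated pairs for 50 minutes to see the rise on your rig. Report the first ten minutes separately, and give vehicle and compound groups the same timing and stimulation.

"Can I really count on waiting? What if a pair keeps climbing?"

Waiting gives a stable synapse, but an altered one that has lost most of its early facilitation, so your conclusion applies to that state. Trust the flat sweeps over the clock. If a pair is still rising, keep stimulating and take another baseline. If it never settles, or access resistance moves by over 15%, drop it and patch a new pair.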